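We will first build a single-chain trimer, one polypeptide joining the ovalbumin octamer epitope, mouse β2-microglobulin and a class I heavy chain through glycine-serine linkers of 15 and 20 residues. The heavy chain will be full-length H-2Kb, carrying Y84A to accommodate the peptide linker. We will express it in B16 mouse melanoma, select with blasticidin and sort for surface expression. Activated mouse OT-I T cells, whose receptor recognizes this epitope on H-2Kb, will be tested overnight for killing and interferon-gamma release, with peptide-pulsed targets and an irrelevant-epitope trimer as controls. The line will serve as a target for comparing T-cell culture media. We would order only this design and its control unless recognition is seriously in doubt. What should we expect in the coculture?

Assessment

Recognition depends on the ovalbumin peptide sitting correctly in the H-2Kb groove once the trimer reaches the surface. The linker leaves from the peptide's C-terminal end, where tyrosine 84 normally closes the groove, and Y84A opens a route for it. The OT-I receptor mainly reads exposed peptide side chains and the neighbouring helices, so the linker should be out of its way. Your linker lengths are conventional, and the native mouse alpha-3 domain preserves CD8 binding.

A tethered peptide can still slip out and be replaced over time. However, this octamer binds H-2Kb strongly, the tether keeps it close enough to favour rebinding, and the cells continually deliver fresh trimers. Activated OT-I cells need very few complexes to kill, whereas a sorted line should display thousands. Even losing most of them overnight would leave plenty, so I see no need for an additional disulfide trap.

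B16 cells have low baseline class I expression and weak antigen processing, but your construct supplies its own peptide and β2-microglobulin, largely bypassing both limitations. As interferon-gamma accumulates, the targets will raise PD-L1, which may soften the response, though it is unlikely to stop activated effectors seeing abundant, strong antigen. They will also raise their own H-2Kb, but that creates no OT-I target in the control because the ovalbumin epitope is absent. Expression might drift over many passages, yet selection and sorting should leave a wide margin for this assay.

You should expect clear killing and interferon-gamma release against the ovalbumin trimer line, increasing with the effector-to-target ratio, while the irrelevant trimer stays near background. The response will probably be broadly similar to that against peptide-pulsed targets, although the magnitudes need not match because antigen density and persistence differ. I am highly confident that recognition will work, so order this design and its control and go ahead as planned.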